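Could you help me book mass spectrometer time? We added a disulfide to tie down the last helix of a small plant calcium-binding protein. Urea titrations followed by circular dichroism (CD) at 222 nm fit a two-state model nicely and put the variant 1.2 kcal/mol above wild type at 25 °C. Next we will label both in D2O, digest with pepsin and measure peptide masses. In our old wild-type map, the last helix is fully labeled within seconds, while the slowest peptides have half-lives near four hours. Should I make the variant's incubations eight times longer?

Give both proteins the same incubations, because their cores may exchange at almost the same rate.

Your map shows that the disulfide holds a helix that opens readily by itself. Ellipticity at 222 nm counts that helix along with the others, so securing it can move the titration while hardly changing core opening. Overlapping transitions can still give an excellent two-state fit. Eightfold is therefore a likely ceiling, and a stretched schedule could miss much of the variant's uptake curve.

1. Confirm from the map that the bridge lies outside the best-protected region. A buried position is not necessarily part of it.

2. Label both proteins for 1, 2, 3, 4, 6, 8 and 12 hours, covering a quarter of the wild-type half-life to three half-lives. Add 32 and 96 hours in case the gain is global.

3. Replicate and interleave the samples, with fully deuterated controls for back-exchange. You need rates good to about 5% to resolve a 30% difference.

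4. Add your shortest practical labeling times for the last helix, where a larger effect is more likely. Reduce the disulfide during the quench to recover comparable peptides.

5. Match pH, temperature and buffer to the titrations, and check for self-association at a second protein concentration.

6. Inspect the isotope envelopes. A single, gradually moving envelope is consistent with EX2 exchange, in which refolding outpaces labeling. In that regime, calculate PF = k_intrinsic/k_observed and ΔΔG = RT ln(PF_variant/PF_wild-type). Use only the slowest phase of matched core peptides for global stability, and report the helix separately.

7. If the core gain falls far below 1.2 kcal/mol, use limited proteolysis to test whether the anchored helix has become harder to cut.

Direct evidence for this kind of mismatch is thin, so keep the late samples. They will show whether CD was right for your protein.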